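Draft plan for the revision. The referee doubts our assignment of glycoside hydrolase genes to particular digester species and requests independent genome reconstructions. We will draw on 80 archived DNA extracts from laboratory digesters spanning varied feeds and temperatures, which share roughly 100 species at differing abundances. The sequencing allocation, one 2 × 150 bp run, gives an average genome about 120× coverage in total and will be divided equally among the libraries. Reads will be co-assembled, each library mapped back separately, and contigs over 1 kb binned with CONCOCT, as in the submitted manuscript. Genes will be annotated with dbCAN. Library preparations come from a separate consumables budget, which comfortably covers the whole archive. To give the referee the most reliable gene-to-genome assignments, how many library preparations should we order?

The tempting order is all 80, since CONCOCT separates genomes by how their abundances vary and your preparations are paid for. Would spreading the run hurt the assembly? Probably not, because the species are shared and the co-assembly sees about 120× either way. The dbCAN annotation works on those same contigs, so it does not decide the number either.

The binner, however, receives a separate coverage estimate for each contig in each library. With 80 libraries, an average genome gets 1.5× in each, so a 1 kb contig is represented by about five read pairs, with roughly 45% counting noise. A species at a fifth of that abundance gets one pair, and a zero more than a third of the time. CONCOCT log-transforms these values and fits Gaussian clusters without weighting them by their counting precision. Long contigs should cope, but short ones risk being split off or misplaced, and a glycoside hydrolase gene goes wherever its contig goes. Findings vary between laboratories, however, on whether many shallow libraries do reduce binning accuracy.

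Do the extra samples repay that noise? To a considerable extent they do, since the total read count is unchanged, so I would not predict failure with 80. But they add discrimination chiefly while they reveal new contrasts between species, and digesters with similar feeds and temperatures are likely to repeat one another. Going down to ten has the opposite weakness, because species with similar ecology might never diverge. Thirty should retain most of the useful contrasts among 100 species while giving 4× per library, or about thirteen pairs on that short contig and 27% noise.

I would order 30 preparations, chosen across the full range of feeds and temperatures. I am moderately confident in an intermediate number, though the optimum is probably broad. Since the referee is questioning individual genes, check that each disputed contig is linked to its assigned genome by read pairs or the assembly graph, and mark unsupported short ones as provisional.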